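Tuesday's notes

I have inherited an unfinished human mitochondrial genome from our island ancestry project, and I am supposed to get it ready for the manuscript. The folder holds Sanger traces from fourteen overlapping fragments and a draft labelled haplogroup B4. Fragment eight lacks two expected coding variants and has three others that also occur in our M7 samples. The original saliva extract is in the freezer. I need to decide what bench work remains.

Mitochondrial DNA does not recombine, so one person's fragments should share one ancestry. Eight probably came from another tube, but it might be my only authentic fragment. Seeing its variants twice would therefore prove nothing about the other thirteen.

I will amplify afresh from the saliva extract, reading all of eight with its overlaps and at least one other fragment that separates B4 from M7. If both read B4, I replace eight outright. If both read M7, I redo the genome. If they still clash, I investigate contamination and nuclear copies.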